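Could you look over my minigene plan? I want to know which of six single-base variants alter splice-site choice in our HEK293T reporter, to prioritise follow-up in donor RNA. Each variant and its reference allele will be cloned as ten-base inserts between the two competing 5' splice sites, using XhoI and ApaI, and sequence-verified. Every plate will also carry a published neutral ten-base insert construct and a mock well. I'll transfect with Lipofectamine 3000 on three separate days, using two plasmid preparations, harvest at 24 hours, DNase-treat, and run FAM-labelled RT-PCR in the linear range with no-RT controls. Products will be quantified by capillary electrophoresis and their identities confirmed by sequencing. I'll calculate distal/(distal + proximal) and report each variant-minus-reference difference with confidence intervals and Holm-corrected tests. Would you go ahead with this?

A reporter with competing 5' splice sites relies on a short sequence between them shifting the balance, usually by recruiting regulatory proteins. Ten bases can hold many such motifs, and single-base substitutions can create or destroy them, so your inserts suit the assay. They will not reproduce native RNA structure, distant elements or tissue-specific factors. That would matter for a claim about the endogenous genes, but you are asking about the reporter and following up in donor RNA.

The XhoI and ApaI junctions could create motifs absent from the genome. However, each variant shares its flanks and spacing with its own reference, so any difference remains attributable to that base in this construct. A junction-dependent hit would cost you a follow-up assay without making the reporter result wrong. A variant might also create a new splice site, but capillary sizing and product sequencing should expose that.

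The shorter, distal product may amplify more efficiently, and the two transcripts may differ in stability. Linear-range PCR limits amplification bias, and the length difference is the same for both alleles, so it is unlikely to manufacture an effect. The variant base is retained only in the proximal product and could alter its decay, but nothing you describe makes that likely enough to justify another experiment at this screening stage. DNase and no-RT controls cover plasmid carryover.

A reference insert that drives splicing almost entirely to one site could hide a further shift in that direction. Your measured ratios will show this directly, with the neutral construct providing a benchmark. Separate transfection days and two plasmid preparations address the main sources of variation in expression.

I would go ahead as planned. I am fairly confident that the design will identify variants with appreciable effects in this reporter. The main remaining risk is that some behave differently in their native setting, which is appropriate for a screen used to prioritise donor RNA work.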